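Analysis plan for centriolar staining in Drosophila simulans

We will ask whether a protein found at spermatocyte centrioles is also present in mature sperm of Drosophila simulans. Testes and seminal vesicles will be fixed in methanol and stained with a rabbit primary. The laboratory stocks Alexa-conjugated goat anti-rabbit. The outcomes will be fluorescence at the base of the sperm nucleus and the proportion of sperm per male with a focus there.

The main risk is counting bound secondary as protein. In mature D. melanogaster sperm, most goat and donkey IgG conjugates label the centriolar region in the absence of primary, while earlier cells can appear clean. It is not established that D. simulans behaves alike, so the analysis includes a direct check.

1. We will prepare mature sperm with the goat secondary alone and with no antibody, then image both identically. A focus at the nuclear base only on the first slide will disqualify that conjugate for the sperm outcomes.
2. We will try an anti-rabbit secondary made of alpaca VHH or chicken IgY for the main stain, and put it through the same two-slide check.
3. We will assess the primary separately against matched nonimmune rabbit IgG, using the same secondary. A slide without primary cannot answer that question.
4. All controls for the sperm outcomes will be scored in mature sperm. Neither blank spermatocytes nor overlap with a centriole marker will count as evidence of specificity.
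5. We will locate nuclear bases without viewing the antibody channel, measure them at fixed settings and summarize each male separately. Control values will be shown beside the full stain.

Is the change of secondary sure to work? It is not guaranteed. What we can rely on is that a few IgY and VHH conjugates, applied alone, avoid this background in D. melanogaster, and that the paired slides will show whether a given secondary makes a spot in our material. For our species the swap is worth trying, subject to step 2. Low background also leaves open how well the reagent detects a primary, so blank sperm will be reported as having no detectable signal.

We will conclude that the protein persists if the full stain gives a focus that mature sperm lack in both the secondary-only and nonimmune controls.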